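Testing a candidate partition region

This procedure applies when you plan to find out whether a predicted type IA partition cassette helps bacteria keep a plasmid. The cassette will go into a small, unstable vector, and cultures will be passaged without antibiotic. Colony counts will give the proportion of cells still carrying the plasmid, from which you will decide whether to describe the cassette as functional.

1. Confirm that the matched empty vector disappears rapidly in your host. A stable vector leaves no room for improvement.

2. Compare construct and control at 0, 20 and 40 unselected generations. If the cassette clearly improves retention, plain cloning has answered the question.

3. If they look alike, rebuild with the whole cassette between two symmetric lac operators and with lacIq on the backbone. A functional cassette can give a negative result: on mini-RK2 in E. coli, operator-flanked RA3 remains in about a tenth of cells after 20 generations without lacIq, but roughly two thirds with it. Whether other cassettes share this need is unknown.

4. Leave the origin, replication genes, marker and reporter outside the operators, and omit IPTG so that LacI stays bound.

5. Repeat the time course beside a new empty control carrying lacIq, so that backbone effects are not credited to the cassette. If retention now exceeds the control, report a functional cassette. Otherwise, report no stabilization in this host with either design.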